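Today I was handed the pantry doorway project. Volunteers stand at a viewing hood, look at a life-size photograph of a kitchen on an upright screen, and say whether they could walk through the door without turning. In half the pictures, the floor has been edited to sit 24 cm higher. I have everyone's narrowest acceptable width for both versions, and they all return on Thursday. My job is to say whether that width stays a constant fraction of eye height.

Ordinarily I'd divide by camera height minus the floor rise, but that puts everyone's eye level at the vanishing point. Perceived eye level can sit far from there and climb with the floor. On Thursday, with viewing unchanged, each person will set a line to their apparent eye level eight times per picture. Their subjective eye height is the mean line's on-screen height above that picture's door base, times simulated door distance over screen distance. I'll report width divided by each height, comparing both ratios across floors, since subjective scaling remains unproven.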